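On a quick reading, I'd have called wheat that develops bunt in the greenhouse genetically defenceless. Yet some such lines resist the same fungal spores outdoors. The long artificial chilling beforehand probably compromises their resistance. More generally, how an organism is raised can make it succumb to something that it normally withstands.

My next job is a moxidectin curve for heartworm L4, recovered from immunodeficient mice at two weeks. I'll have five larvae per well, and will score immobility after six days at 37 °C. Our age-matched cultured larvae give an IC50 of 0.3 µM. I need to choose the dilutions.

That number also comes from artificially raised stock, which tends to be too easily overcome. Culture is my greenhouse, the mouse my field, and moxidectin my fungus. If I bracket 0.3 µM, I'll spend the larvae on a flat line.

Wheat can't tell me how far to move. The heartworm evidence, though sparse, puts host-reared L4 near 50–65 µM, far less sensitive than cultured larvae, whose stunted development probably makes them frail. So I'll go over two logs higher, with 0.3, 3, 10, 30, 60 and 100 µM and a solvent-matched control. I'll check for precipitation first. If immobility never reaches half, I'll report the IC50 as above my highest usable dose.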